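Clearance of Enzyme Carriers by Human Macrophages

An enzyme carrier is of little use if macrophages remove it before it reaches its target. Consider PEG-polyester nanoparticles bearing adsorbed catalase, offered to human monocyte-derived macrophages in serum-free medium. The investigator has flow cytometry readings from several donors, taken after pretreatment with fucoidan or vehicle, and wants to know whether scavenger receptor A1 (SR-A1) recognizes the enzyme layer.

These readings alone cannot settle the question, because fucoidan may stimulate uptake while blocking the receptor. At saturating doses, it raises uptake of protein-free polymersomes by serum-free RAW 264.7 cells. Whether human macrophages respond likewise to this carrier is uncertain and must be measured.

For each donor, expose washed cells to bare and catalase-coated carriers, each with and without fucoidan. Titrate to saturation on both, since low doses may miss inhibition. Subtract the matching cell-only background and calculate R = median fluorescence with fucoidan / median fluorescence with vehicle. Compare the two responses by testing the coating-by-fucoidan interaction on log fluorescence.

The bare carrier sets the reference. If its uptake rises, a fall for the coated carrier supports protein recognition, while an unchanged signal may conceal blockade. Similar rises give no evidence of recognition. R(coated)/R(bare) summarizes the contrast, but assumes equal enhancement and is not a validated measure of receptor-mediated uptake.

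Finally, check viability and surface SR-A1 at the working dose, and confirm receptor identity with a blocking antibody.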